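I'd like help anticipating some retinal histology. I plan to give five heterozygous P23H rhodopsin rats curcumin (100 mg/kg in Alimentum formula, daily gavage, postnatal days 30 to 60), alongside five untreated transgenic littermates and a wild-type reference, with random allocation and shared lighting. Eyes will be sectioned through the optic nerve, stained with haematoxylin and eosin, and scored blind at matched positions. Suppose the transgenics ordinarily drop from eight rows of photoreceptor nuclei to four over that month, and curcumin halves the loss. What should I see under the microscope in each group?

The layer to count is the outer nuclear layer, the dense band of small, dark purple photoreceptor nuclei. Untreated transgenics lose four of their eight rows over the month, so halving that loss means losing two and retaining six.

Only the treated rats receive formula and daily gavage, so could those alter the comparison? They would have to save or destroy a sizeable fraction of the photoreceptors. A small daily volume of formula in already well-fed rats is unlikely to do that in a degeneration driven by misfolded rhodopsin. Lighting and retinal position, which can strongly affect row counts, are matched, and a two-row difference should be readily visible with blind scoring.

At day 60, the wild-type retina should have a thick, orderly outer nuclear layer of roughly 10 to 12 rows, with long, well-aligned pink inner and outer segments. Untreated transgenics should have about four rows, with shortened, disorganised segments and perhaps occasional shrunken, pyknotic nuclei. The inner nuclear and ganglion cell layers should look relatively preserved in all groups at this age.

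The curcumin-treated retinas should fall between the two, with about six rows and probably longer, tidier segments than their untreated littermates. Their outer nuclear layer should be roughly 50% thicker than in the untreated transgenics, while still clearly thinner than in the wild type.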